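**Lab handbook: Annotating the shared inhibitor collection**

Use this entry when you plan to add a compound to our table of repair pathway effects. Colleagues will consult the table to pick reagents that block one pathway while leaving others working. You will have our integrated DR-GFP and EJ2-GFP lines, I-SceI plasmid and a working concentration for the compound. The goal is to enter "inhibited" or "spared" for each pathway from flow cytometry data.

1. **Plate compound and vehicle both with and without I-SceI in each line.** A compound can create fluorescence that hides a fall in repair, earning a false "spared." Birabresib in U251 EJ2-GFP cells is the established example of such fluorescence. DR-GFP still detects inhibition by that drug, so assess each reporter separately.

2. **Keep concentration and exposure time identical across the pairs.** You need the background that is present in the actual assay.

3. **Examine the GFP-positive percentages without nuclease first.** If compound and vehicle agree, annotate from the I-SceI wells, since the usual comparison is then sound.

4. **Enter "confounded" if the compound's increase is appreciable against the normal nuclease-induced signal.** Rerunning the plate will only reproduce that background.

5. **Reassay those compounds with pre-cut, non-replicating reporter plasmids.** In U251 or SF295 cells, pretreat for 2 hours, transfect, and read 24 hours later. Normalize to a transfection marker and to parallel wild-type fluorescent protein plasmids for each treatment, because drugs can alter uptake and expression.

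6. **Name the assay in the table.** Plasmids lack native chromosomal context, so record their results in a separate column.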